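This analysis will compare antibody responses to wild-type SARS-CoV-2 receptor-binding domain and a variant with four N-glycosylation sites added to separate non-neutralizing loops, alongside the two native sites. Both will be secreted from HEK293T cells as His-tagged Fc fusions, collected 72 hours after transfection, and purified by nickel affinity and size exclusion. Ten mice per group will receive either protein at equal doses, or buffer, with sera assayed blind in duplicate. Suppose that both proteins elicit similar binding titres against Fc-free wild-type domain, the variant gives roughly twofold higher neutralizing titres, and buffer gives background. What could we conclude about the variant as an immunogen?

We could conclude that the variant, as produced, is a modestly better immunogen in mice, giving about twice the neutralizing activity for a similar amount of binding antibody, provided that the confidence interval on the ratio of geometric mean titres excludes one. Each mouse will count as one observation, with its duplicates averaged.

The proteins share a fusion partner, cell line, purification and dose. The Fc-free assay antigen keeps anti-Fc antibodies out of the binding titres, and the buffer group sets the background. Similar binding with greater neutralization therefore points to a better-quality response.

HEK293T cells may fill some of the added sites only partly. However, an unfilled site leaves its loop exposed much as in wild type, which would tend to shrink the difference between groups. The mice also receive the very preparation that we are judging, so its advantage holds whatever the occupancy. Redirection of antibodies towards neutralizing epitopes would be the likely explanation, although these titres measure the benefit without mapping where the antibodies bind.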